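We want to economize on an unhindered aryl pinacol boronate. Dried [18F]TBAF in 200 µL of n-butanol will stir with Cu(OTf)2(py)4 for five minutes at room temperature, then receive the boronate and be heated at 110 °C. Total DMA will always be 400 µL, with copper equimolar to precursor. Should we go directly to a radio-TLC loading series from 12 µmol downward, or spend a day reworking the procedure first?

Changing reagent amounts often raises fears of shifting the solvent balance, but your fixed volumes preserve the 1:2 ratio. A subtler question for any loading curve is whether extra material is compensating for a poor order of addition. In this labeling, that happens when boronate is present before copper and fluoride have had time together, probably because a helpful complex hasn't formed. Conversion at low loading can halve, exaggerating the precursor requirement.

Your sequence already gives those two five minutes by themselves, so that distortion doesn't apply. Go directly to the series. Try 12, 9, 7 and 5 µmol in replicate, reducing copper in step and holding the heating time constant. Read the curve at face value, and choose the smallest charge that reliably meets your conversion target.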